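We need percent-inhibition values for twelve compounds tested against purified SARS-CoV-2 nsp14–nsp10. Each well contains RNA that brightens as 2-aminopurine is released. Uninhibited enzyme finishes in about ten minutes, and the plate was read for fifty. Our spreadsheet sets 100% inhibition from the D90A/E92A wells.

Fluorescence tracks accumulated product. Approximating conversion as 1 − exp(−kt), wild type reaching 95% at time T gives k ≈ 3/T. A mutant with relative rate r therefore converts 1 − exp(−3rt/T). A hypothetical 5% activity would consume half your RNA in fifty minutes, so set 100% inhibition from enzyme-free RNA instead.

Labs disagree on whether r is zero for D90A/E92A, so measure yours. Assay separately purified mutant and nsp10 individually, then together. A rise requiring both supports residual catalysis, barring wild-type carryover. Comparable activity from either alone suggests contamination.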